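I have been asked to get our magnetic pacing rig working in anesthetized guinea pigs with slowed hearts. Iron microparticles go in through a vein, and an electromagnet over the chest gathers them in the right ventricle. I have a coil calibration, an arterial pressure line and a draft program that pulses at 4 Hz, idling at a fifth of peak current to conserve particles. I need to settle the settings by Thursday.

That idle current has to go. It would keep the iron in place but probably cost me nearly every paced beat. Excitation seems to require particles to loosen and hit the wall again, and pinned particles only press harder. After collection, I will give 40 ms square pulses separated by 210 ms at zero, checking that the field really disappears. Lengthening the pulses to save iron would also spoil the release, so I will accept some washout. The mechanism is inferred and this species is an extrapolation, so I will look for synchronized pressure beats.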